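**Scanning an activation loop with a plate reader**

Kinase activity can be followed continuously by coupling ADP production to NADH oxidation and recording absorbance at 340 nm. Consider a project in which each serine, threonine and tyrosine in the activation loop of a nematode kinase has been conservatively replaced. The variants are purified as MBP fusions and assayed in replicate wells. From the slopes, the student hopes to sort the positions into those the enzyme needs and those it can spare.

Each slope describes a whole fusion protein. Dividing by the wild-type slope removes the partner's influence only if that influence is the same for the mutant. However, a substitution can appear harmless with MBP and crippling with GST, although wild type is active with both. Extra wells or a radiometric readout cannot expose this. Spend effort on a second tag before enlarging the scan.

1. Produce each variant you intend to classify, the wild type and a kinase-dead control as both MBP and GST fusions. Work in parallel and include independent preparations.
2. Cleave a portion of each and remove the tag to obtain a third format. This is an unproven precaution, since the protein may retain folding or phosphorylation differences from expression.
3. Record linear rates at equal molar kinase concentrations. ADP production does not identify the phosphate acceptor, so also measure autophosphorylation and substrate phosphorylation directly, side by side.
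4. Within each format, compute relative activity as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Judge gaps between formats against the scatter between preparations.
5. Classify a position as required in vitro when every format gives nearly zero, and a substitution as tolerated when every format retains activity. List the rest as construct-dependent and investigate their aggregation, stability and loop phosphorylation. Detect phosphorylation directly, because acidic replacements can themselves destroy activity. Mark any single-format entry as provisional and state its tag.
6. Test important variants in null worms under the native promoter, with a wild-type rescue and comparable protein levels. An active fusion does not guarantee rescue, and failed rescue may indicate a regulatory role.

Evidence for these reversals is sparse, and vector or preparation differences may contribute. Stabilization by MBP and dimerization by GST are possible explanations, but neither tag is known to be the more faithful. The parallel comparison shows whether your own classifications are affected.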